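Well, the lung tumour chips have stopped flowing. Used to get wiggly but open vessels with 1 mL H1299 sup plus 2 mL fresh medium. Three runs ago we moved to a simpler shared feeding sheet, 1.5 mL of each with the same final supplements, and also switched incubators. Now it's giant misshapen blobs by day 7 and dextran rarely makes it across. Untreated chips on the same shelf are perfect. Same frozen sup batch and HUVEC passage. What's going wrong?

The feeding sheet is the likeliest culprit. It raised your H1299 supernatant from a third to a half, which is 50% more tumour factors at every feed. That can push wiggly, open vessels into fusing as large sacs with few working connections. Go back to 1 mL supernatant plus 2 mL fresh medium.

Perfect untreated chips on the same shelf make the incubator a poor suspect. The runner-up is that the new mix contains less fresh medium, so nutrients fall and waste rises even with matched supplements. One seeding should separate these:

1. Run about three chips each untreated, on the old recipe and on the new recipe, all in the current incubator. If the old recipe flows and the new one makes blobs, you have your fix.

2. Add a set with half unconditioned H1299 base medium. Normal vessels there implicate what the tumour cells add or use up, while abnormal ones implicate the base medium or its serum.

3. Include a set at 25% supernatant, since your old dose may have been close to the limit.

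4. Photograph the same fields from day 3, then test with dextran on day 7 at the same pressure head. Early widening and merging suggest overstimulation, whereas yellow medium and rounded cells suggest depletion and call for more frequent feeds.

If the old recipe also fails, check whether the sheet changed the first treatment day or the feeding interval. Then measure the incubator's CO2 and temperature independently and look for reservoir evaporation, because treated chips may tolerate small shifts less well. To keep experiments moving, let networks open in normal medium and add supernatant for only the last two or three days.

I would reseed rather than try to rescue the blobs, and keep those three runs separate from your earlier data. Give H1299 its own line on the shared sheet too, as a dose that suits one tumour line can be too much with another.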